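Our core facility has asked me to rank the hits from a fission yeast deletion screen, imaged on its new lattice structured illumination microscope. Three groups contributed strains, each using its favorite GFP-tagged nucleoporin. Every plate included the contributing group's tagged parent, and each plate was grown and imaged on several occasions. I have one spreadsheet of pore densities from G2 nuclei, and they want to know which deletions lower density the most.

If I sort raw densities, I may just sort by contributor. Each tagged nucleoporin has its own counting baseline, and I cannot assume newer optics remove that. Grouping tags by brightness or subcomplex would not help, since neither predicts the offset.

The parents provide the baselines I need. I will divide each nucleus's density by the mean of its identically tagged parent from the same run, average within runs, and rank deletions by their ratios across repeats. Leading hits can then be retested with another nucleoporin against its own parent, comparing ratio with ratio.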